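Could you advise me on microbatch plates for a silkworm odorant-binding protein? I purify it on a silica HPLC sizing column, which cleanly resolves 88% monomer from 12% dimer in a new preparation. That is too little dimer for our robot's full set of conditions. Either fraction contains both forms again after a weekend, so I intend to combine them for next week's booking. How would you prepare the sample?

Such traces arise when subunits exchange far more slowly than the column separates them. Keep the fractions apart, because possibly only one crystallizes, and only while fresh. Your dimer may also become the majority with time. Refrigerate up to half the preparation at several mg/mL and measure its dimer share daily for at least three days, stopping if it deteriorates. Once the share plateaus, repeat the separation just before your booking, concentrate, and immediately give both forms identical screens. The evidence is limited to one protein, so either form could win.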